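Does an enzyme that digests one pectin faster than another prefer its degree of methylation? Perhaps, but the bottles also differ in chain length, and short chains probably speed the reaction. A badly fragmented pectin can thus suggest a preference that isn't there. Measuring more precisely won't help when the number itself rewards a second trait.

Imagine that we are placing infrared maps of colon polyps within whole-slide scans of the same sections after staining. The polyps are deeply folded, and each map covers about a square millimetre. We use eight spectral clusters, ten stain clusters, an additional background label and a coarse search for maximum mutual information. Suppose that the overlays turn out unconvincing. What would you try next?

Before you refine the search, notice that the windows, like the bottles, differ in more than the property under test. If that difference raises the score, a finer search will just find the wrong maximum more exactly.

Our rate is mutual information, and our fragmentation is the glass between folds. A tissue cluster sitting on glass is a predictable pairing, and predictability is all that this score measures. So it gravitates to windows rich in background, despite that additional label. You could discard good maps as impossible to align.

An enzymologist can choose substrates of equal size. We have to take the slide as it comes, so try restricted mutual information. First check the background in both images, thresholding the infrared before scattering correction. Count the fraction of pixels blank in both, b, and blank in just one, m. Maximize MI + m·log(1−α) + b·log(1 + αm/b), leaving off the last term if b is zero. At α = 0.25, tissue–background mismatches cost at most 0.42m bits, and pairings within tissue cost nothing. Then look again: a correct placement should have small m and glands that coincide.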